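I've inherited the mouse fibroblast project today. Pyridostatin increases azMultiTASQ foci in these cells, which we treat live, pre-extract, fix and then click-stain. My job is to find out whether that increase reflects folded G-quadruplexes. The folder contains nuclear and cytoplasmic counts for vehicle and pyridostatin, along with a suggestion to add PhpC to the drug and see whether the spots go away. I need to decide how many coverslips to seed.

Above all, I need PhpC-only coverslips, so I can measure what pyridostatin adds on that background. Although PhpC destabilizes quadruplexes, it can push counts up in this preparation, modestly in nuclei and severalfold in cytoplasm. The spots might never go away, even if the drug's effect is largely blocked.

That makes four groups: vehicle (V), pyridostatin (L), PhpC (P) and both (PL). I'll give 20 µM PhpC an hour's head start, then allow four hours with pyridostatin, trying 2 µM first.

For each compartment in each independent run, I'll use mean counts to get R = (PL/P)/(L/V), then test log R against zero across runs. I'm looking for a clear rise in L/V with R under one. A high P could shrink that ratio unaided, so I also want PL − P below L − V, with spots still sparse enough to count.

The evidence for the baseline rise is thin, and my fibroblasts may behave differently. I'll find out from P/V and report it separately.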